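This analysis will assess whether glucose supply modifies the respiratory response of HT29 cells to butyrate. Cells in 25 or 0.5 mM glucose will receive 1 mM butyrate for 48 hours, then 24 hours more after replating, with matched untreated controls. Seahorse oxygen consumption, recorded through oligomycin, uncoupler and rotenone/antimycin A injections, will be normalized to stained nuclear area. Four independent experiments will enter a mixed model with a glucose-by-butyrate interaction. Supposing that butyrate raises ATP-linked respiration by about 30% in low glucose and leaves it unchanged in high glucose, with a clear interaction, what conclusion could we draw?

Let's follow a cell into the low-glucose dish. It has only 0.5 micromoles of glucose per millilitre, and a few hundred thousand glycolytic HT29 cells could use that in roughly half a day. Unless we feed often, it alternates between scarcity and exhaustion, leaning on glutamine and any butyrate available. Its counterpart in 25 mM stays well supplied. Depletion is therefore likely, but it widens the contrast we intended, and the untreated controls face it too. It limits what we can say about 0.5 mM specifically, without undoing the comparison.

Next our cell is detached, replated and given a day to recover under treatment. Then we wash it into assay medium, where it waits about an hour. Could it lose the state we care about? Fuel use adjusts within minutes, so any direct contribution from butyrate would fade if we left butyrate out. Changes in enzymes and mitochondria built over three days would largely persist. With treated and control cells handled alike, washout would more plausibly shrink a difference than create one. The assay medium mainly determines whether we are measuring a lasting adaptation alone or ongoing fuel use as well.

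Finally, we stain its nucleus. Butyrate can alter cell cycle and nuclear size, but to manufacture a 30% rise, area per cell would have to fall about 23% in treated low-glucose cells alone. That is a large, selective change, and less likely than a respiratory response. Nuclear counts from the same images would show it.

We could conclude that glucose supply modifies the respiratory response of HT29 cells to 72 hours of 1 mM butyrate, with ATP-linked respiration rising about 30% under glucose restriction and showing no detectable change in abundance. We should report the feeding schedule and assay medium. The result fits greater use of butyrate as fuel, although oxygen consumption alone cannot distinguish that from butyrate stimulating oxidation of other substrates.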